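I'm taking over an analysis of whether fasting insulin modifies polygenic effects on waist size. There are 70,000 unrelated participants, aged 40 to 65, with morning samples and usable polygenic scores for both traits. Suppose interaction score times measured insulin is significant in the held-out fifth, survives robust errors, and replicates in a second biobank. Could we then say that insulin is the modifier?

All those checks reuse one construction, in which a heritable measurement that may lie downstream of the outcome sits inside the predictor. Circularity of that sort is systematic, so it survives new samples and better error estimates.

Abdominal fat can raise insulin. If genotype sets the slope, my interaction score learns that slope, and multiplying by insulin gives roughly slope squared times waist. I'd see a reproducible positive coefficient with waist as the real modifier. So we couldn't say it yet.

I need to refit using interaction score times insulin's polygenic score, trained outside the target set. Measured insulin keeps its main effect, as do the additive and interaction scores. Next I'll redo both scans with the traits reversed and correct for both tests. I'll favour our direction only if it alone passes and the opposite test has decent power, and even then I'll describe an asymmetry without claiming a causal effect.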